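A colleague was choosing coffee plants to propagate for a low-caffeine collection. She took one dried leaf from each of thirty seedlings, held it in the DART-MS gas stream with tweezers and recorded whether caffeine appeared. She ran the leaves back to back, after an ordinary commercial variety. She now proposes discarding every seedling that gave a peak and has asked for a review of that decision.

Dried leaves can scorch and shed into a DART inlet, contaminating it just as powders do. Her later peaks could therefore come from earlier leaves, and she might discard the very plants she wants.

She should clean the inlet and repeat the screen with 10 mg of leaf in the tip of a twice-folded filter-paper cone, clamped shut with the tip on the gas axis. Paper traps fragments while letting caffeine through. Each leaf needs a fresh cone, with empty cones after strong signals. Extraction and LC-MS/MS should establish caffeine levels before she discards plants.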